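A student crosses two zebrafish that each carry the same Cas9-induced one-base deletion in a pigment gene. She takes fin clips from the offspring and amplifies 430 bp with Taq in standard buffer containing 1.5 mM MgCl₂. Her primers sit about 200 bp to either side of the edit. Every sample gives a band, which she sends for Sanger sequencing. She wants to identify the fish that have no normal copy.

**When can a one-base deletion pass for wild type?**

This happens when scoring depends on a primer rejecting the edited site, since Taq can extend it despite mismatches. Hotter annealing and 0.8–1.0 mM MgCl₂ then both need checking on known mutants, as laboratories report differing success.

**Does that apply here?**

No. Her primers flank the edit and are meant to copy both alleles. The sequence supplies the genotype.

**How should she proceed?**

She should keep her conditions and select fish with clean deletion traces. Overlapping peaks beginning at the edit indicate heterozygotes.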